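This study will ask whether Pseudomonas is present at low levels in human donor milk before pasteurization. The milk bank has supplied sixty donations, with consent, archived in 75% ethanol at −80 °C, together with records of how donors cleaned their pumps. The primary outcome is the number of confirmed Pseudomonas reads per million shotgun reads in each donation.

We will start with host depletion, because human DNA would swamp total extracts and ethanol storage does not rule out selective lysis. Each 4 mL aliquot will be pelleted at 16,000 × g, drained thoroughly, resuspended in 200 µL of PBS, and depleted with HostZERO before bead beating. Ethanol tolerance is unverified for Pseudomonas, so we will first compare depleted and undepleted splits, including unspiked milk and milk spiked before preservation. Depletion will be retained if target reads per million rise and clearly exceed unspiked controls and sequenced kit blanks, since reagent DNA can mimic Pseudomonadaceae enrichment.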